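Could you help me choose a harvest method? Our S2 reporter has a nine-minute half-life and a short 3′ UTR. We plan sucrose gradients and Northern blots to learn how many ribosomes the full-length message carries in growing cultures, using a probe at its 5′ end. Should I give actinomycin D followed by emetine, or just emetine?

With an unstable message, it is sensible to think about ongoing synthesis. Wherever fresh molecules keep arriving, they tend to outnumber those caught partway through destruction. On your blot, intact reporter will dominate and ribosome-bound fragments may barely show. Someone hunting those fragments would stop transcription for about one half-life before adding emetine, giving up signal to raise their share.

Your measurement, however, is the position of the intact band across the gradient. That position is the same whether or not you can see the fragments below it. A shutoff would only weaken the band you need.

Use emetine alone, at 100 µg/mL for ten minutes. Lyse, separate the cleared extract on 15–40% sucrose, and align the full-length signal in each fraction with the ribosome peaks on the absorbance trace.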